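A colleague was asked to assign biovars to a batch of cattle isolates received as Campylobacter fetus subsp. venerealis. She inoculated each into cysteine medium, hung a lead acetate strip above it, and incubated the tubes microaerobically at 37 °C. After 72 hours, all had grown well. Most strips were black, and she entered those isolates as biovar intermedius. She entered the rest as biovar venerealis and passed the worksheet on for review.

The white strips should be entered as pending. About a fifth of intermedius isolates are still negative at 72 hours, and good growth does not rule this out. Most of these slow H₂S producers show by day five, so the work should run as follows.

1. Confirm the subspecies by PCR, requiring both nahE and ISCfe1. Subspecies fetus usually makes H₂S too, C. hyointestinalis can carry ISCfe1, and glycine tolerance can mislead. Prefer primers for the ISC2 region, or use them to retest nahE-positive isolates that older primers call ISCfe1-negative.
2. Incubate the cysteine medium and strips microaerobically at 37 °C for five days in a sealed container. Include an uninoculated control, since contamination could mimic a late positive, and ideally known strains of both biovars.
3. Read at 72 hours and again at five days. Blackening at either reading indicates intermedius.
4. Test remaining negatives by L-cysteine transporter PCR, which can also replace the wait. Intermedius gives 714 bp, while venerealis, whose transporter is partly deleted, gives 310 bp.
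5. State the method and incubation time. Without PCR, report five-day negatives as presumptive biovar venerealis. If PCR indicates intermedius despite a white strip, favour PCR and report both. Sequencing can check whether the transporter is complete.

Assuming no false positives, the chance that a negative is really intermedius is pm/(pm + 1 − p), where p is the local proportion of intermedius and m is the miss rate. If p is 0.85 and m is 0.2, about half of her venerealis calls would be wrong.

Evidence for the five-day reading is limited and does not cover other media or longer incubation, so she should estimate both inputs by comparing her own paired readings with PCR. Both biovars cause bovine genital campylobacteriosis, so she should report the infection without waiting for the biovar.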